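A fluorescent protein that works in a binding assay is easily taken to be correctly labelled. But if its engineered cysteine is tied up in a disulfide, long incubation puts maleimide dye on amines instead, and the wrong probe still responds.

Enzyme assays have a related trap. Iron added to support an oxygenase can turn its peroxide product into an isomer of equal mass, probably by splitting the oxygen–oxygen bond. In each case a reagent leads to an unintended product that looks legitimate.

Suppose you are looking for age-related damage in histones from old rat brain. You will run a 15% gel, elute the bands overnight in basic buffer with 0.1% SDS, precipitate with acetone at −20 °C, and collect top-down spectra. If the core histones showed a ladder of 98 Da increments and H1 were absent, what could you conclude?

Before crediting a new form to the tissue, look for a step that could have made it, since side reactions raise apparent variety at the parent molecule's expense. Here acetone stands where the dye and iron stood. In basic eluates it generates just this ladder, probably through reactive condensation products. It can also leave H1 undetectable, a fact peculiar to this preparation. Neither observation would therefore be evidence of ageing.

Shortening the reaction helps with the dye, but neither brevity nor cold is reliable here. Repeat with a different precipitant:

1. Add 33 µL of 100% (w/v) trichloroacetic acid per 100 µL of fresh eluate. About 25% acid retains H1 and gives a redissolvable pellet.
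2. Keep on ice for 30 minutes, then spin at 10,000 × g for 10 minutes at 4 °C.
3. Wash the acidified pellet twice with 500 µL of ice-cold acetone, and dry before adding basic buffer.
4. Process a five-histone standard alongside. It should retain H1 and gain no +98 Da series.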